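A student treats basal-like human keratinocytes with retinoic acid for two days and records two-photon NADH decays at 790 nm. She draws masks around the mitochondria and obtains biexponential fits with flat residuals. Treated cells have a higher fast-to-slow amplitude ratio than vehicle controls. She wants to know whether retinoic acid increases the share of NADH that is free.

**Question 1. Why do her masks and good fits leave the matter open?**

Keratin makes up about a fifth of the protein in basal keratinocytes. It emits in the NADH band and overlaps mitochondria, so masks admit it. Its lifetime, near 1.5 ns, lets it merge with bound NADH in an excellent fit, and a third exponential is unlikely to separate them. If keratin provides a fraction k of the slow amplitude, the observed ratio is about (1 − k) times the real one. Less keratin could therefore explain her result, and k is unknown.

**Question 2. Which change would help most, and how should she choose the setting?**

She should move excitation to 720–750 nm, detecting at 450–470 nm, because keratin's share grows sharply from about 780 nm. To locate that increase on her microscope, she should measure NADH, keratin, and a mixture from 725 to 810 nm, then do the same with her cells and keratin-free fibroblasts. If only the keratinocytes, of the two cell types, climb toward 1.5 ns, keratin is the likely cause. She should image both groups at one wavelength below the climb.

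**Question 3. How should she analyze and check the new images?**

She should fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the instrument response, and compare distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). This mean is more repeatable than either component but retains some keratin signal, and a₁/a₂ remains only an apparent free-to-bound ratio.

She should also immunoblot both groups for keratin and, if practical, silence keratin 5 or 14 beside a non-targeting control. A shorter τm after silencing would flag remaining interference. It would not quantify it, because metabolism, pH, or viscosity might change too. Support for this approach comes mostly from solutions and monolayers, so her own controls matter.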